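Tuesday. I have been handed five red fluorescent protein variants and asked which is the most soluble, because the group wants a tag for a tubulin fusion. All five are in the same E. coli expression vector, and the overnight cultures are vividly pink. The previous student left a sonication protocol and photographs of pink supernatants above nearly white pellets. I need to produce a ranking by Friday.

A supernatant turns pink from anything colored that fails to sediment. That could include bright aggregates broken up by the sonicator, so those photographs leave solubility undetermined. I need to extract gently, with no sonication.

I will weigh replicate pellets with identical growth temperature, maturation and freezing, alongside mEGFP, empty vector and a known aggregator if we have one. I'll mix in 4 mL B-PER per gram, rock for 15 minutes at room temperature, set aside some total, and spin 10 minutes above 20,000 × g. Pellets go back into an equal volume of B-PER.

My score is supernatant/(supernatant + pellet), from blanked, linear fluorescence readings that should add up to the total. Gaps within replicate variation are ties. Poor mEGFP extraction would mean adding a freeze-thaw for everything. I'll run a gel for dark protein too.

Not every lab sees this bias, and its size is unknown, so I'll check by sonicating half of a few cultures. The winner still needs size exclusion, the organized smooth endoplasmic reticulum assay and a trial fusion.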